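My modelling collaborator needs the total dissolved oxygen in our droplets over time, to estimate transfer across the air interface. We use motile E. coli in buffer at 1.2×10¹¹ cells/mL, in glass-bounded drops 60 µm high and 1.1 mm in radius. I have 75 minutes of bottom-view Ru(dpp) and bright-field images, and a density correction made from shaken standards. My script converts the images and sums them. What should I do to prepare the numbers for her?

Restrict the sum to the motile shell. Your oxygen penetration length is only about 250 µm, so expect central cells to become anoxic, stall and sediment. They then obscure the dye, and your script counts the lost light as oxygen. Shaken standards cannot reliably compensate for a settled layer. Over such a large area, even a modest false concentration could distort the inventory and her transfer estimate.

Build a core mask from each bright-field frame, with a high-magnification check that swimming has ceased. Assign it zero oxygen, marked as inferred. Updating matters because the core may shrink during your recording. Whenever it is absent, include everything.

Split the remainder into rings and subtract background. For linear quenching, use c = c_sat(F₀/F − 1)/(F₀ − 1), where F = I/I_air and F₀ is its anoxic value. Add up c × 2πr·Δr·h, using ring radius r, width Δr and h = 60 µm.

Confirm that concentrations approach zero at the mask, and flag the cell-rich rim. Never rescale the edge to saturation, since a deficit there carries information about interfacial transfer.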